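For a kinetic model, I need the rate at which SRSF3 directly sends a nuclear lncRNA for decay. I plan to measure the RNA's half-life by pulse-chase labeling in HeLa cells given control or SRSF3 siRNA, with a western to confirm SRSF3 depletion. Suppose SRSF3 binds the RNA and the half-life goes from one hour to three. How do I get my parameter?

The obvious calculation uses k = ln(2)/half-life and subtracts the knockdown rate from the control rate. Your numbers would give 0.69 − 0.23 = 0.46 per hour. Calling that direct assumes that the decay machinery is unchanged, yet HeLa cells depleted of SRSF3 also lose some of their RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT. That loss might explain little or much of your difference, and binding cannot apportion it.

Put all three proteins on your western. Test NEXT function too, by nuclear RT-qPCR for its substrate proEXT1, with siRNA against the exosome subunit RRP40 as the positive control. Use the subtraction as planned if the control raises proEXT1 and SRSF3 depletion leaves proEXT1 and the proteins alone.

Otherwise, you need a measurement with NEXT intact. Try first mutating the lncRNA's SRSF3 sites and following its decay in undepleted cells, sampling both nucleus and cytoplasm. Meanwhile, enter 0.46 per hour as the total effect of knockdown, and let your model allow both direct and indirect routes.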